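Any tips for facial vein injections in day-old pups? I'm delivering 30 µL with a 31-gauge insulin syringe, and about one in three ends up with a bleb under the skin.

Most blebs come from going through the vein, which lies just under the skin. Enter almost parallel to the surface, bevel up, just in front of the ear bud and pointing toward the neck. Advance only until the bevel is fully inside. Magnification and a cool light shining through the head make depth much easier to judge.

The timing of the bleb tells you what to fix. Immediate swelling means the tip is too deep or the bevel is only partly in. Swelling partway through usually means the needle moved as you pressed, so brace your hand on the bench and position your finger on the plunger before entering. It can also mean you're pushing too fast. Give a few microliters first, watch for the vein to blanch, then deliver the rest over 10 to 15 seconds. If it leaks on withdrawal, wait 15 seconds before removing the needle and apply gentle pressure.

Keep the pup still with brief hypothermia as your protocol allows, typically a minute or so on ice with a barrier. Overchilling or stretching the skin too tightly makes the vein harder to see. Use a fresh syringe per pup, since the tips dull quickly.

If a bleb starts, stop and try the other side with the remaining volume. Record these pups as partial doses, and decide beforehand whether to exclude them. Rewarm fully and rub them with home bedding before returning them to the dam.

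Your volume and gauge are reasonable, but if misses persist, try a 33-gauge needle connected by tubing to a Hamilton syringe, with a colleague pushing the plunger. A practice session with dilute Evans blue helps too, because a good injection turns the whole pup blue within seconds.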